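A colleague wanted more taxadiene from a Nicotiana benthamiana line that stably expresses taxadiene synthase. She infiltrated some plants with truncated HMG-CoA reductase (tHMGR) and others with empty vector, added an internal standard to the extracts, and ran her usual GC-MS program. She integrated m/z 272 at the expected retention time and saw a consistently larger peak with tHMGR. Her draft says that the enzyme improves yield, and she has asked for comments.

The draft's conclusion does not yet follow, because every plant given tHMGR also contained the synthase. In this species, tHMGR causes a native compound to accumulate that nearly coelutes with taxadiene on HP-5ms and also produces m/z 272, 257, 122 and 107. Her peak could grow just as consistently with no additional taxadiene. The empty vector does not raise this compound, and the internal standard cannot distinguish it.

She should infiltrate wild-type plants with tHMGR, since her stable line cannot provide a synthase-free control, and include empty-vector wild types. Any peak induced there cannot be the synthase's product. She should then collect full scans and trace m/z 218, 203, 175 and 147, which mark the host compound about 0.1 minute ahead of taxadiene.

If both are present, she should change the temperature program or column until mixed synthase-only and tHMGR-only extracts show two resolved peaks. The claim stands only if the one with taxadiene's full spectrum increases and requires the synthase. Until then, the draft should call the effect undetermined.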